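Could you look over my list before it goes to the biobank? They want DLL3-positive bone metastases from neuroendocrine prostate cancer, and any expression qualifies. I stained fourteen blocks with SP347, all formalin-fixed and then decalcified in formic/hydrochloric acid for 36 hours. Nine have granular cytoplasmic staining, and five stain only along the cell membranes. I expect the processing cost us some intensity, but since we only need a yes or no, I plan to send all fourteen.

Send the nine and hold the five. Prolonged strong acid can create membranous SP347 staining in negative cells as well as weaken real staining, so even a yes-or-no call can be wrong. Genuine DLL3 is typically granular and cytoplasmic.

Label the five "indeterminate, possible decalcification artefact", however many cells stain. They are not proven negative, since true signal may have been erased. Resolve them with undecalcified or validated, gently decalcified tumour, ideally from the same lesion, because restaining cannot undo the damage. The evidence is limited to cell lines, which justifies holding them but gives no error rate.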